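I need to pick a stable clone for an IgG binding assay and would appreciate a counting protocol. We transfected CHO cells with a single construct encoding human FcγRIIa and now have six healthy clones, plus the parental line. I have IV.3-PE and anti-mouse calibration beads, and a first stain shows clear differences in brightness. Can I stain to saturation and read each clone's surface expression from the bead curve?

Yes, the standard procedure suits these clones. IV.3 counts become misleading when cells also carry human FcγRIIb, which the antibody can bind at saturating concentrations. Such samples need pre-blocking with unlabeled aglycosylated 2B6 in each measurement tube. Your CHO cells received only FcγRIIa, so that source of extra signal is absent and you can leave 2B6 out.

Titrate IV.3-PE on the brightest clone and on the beads, choosing a concentration that saturates both. Stain washed cells for about 20 minutes on ice in azide-containing buffer, wash cold, and acquire them with beads stained at that concentration on the same day. Plot log bead capacity against log fluorescence and use the fitted line to convert each clone's signal. Subtract its converted background from a tube without IV.3, and confirm that the stained parental line is negative.

Choose your clone by antibody-binding sites per cell, remembering that one antibody can occupy two receptors. If you later add FcγRIIb to the line, compare staining with and without 2B6 yourself, since accounts of the cross-reactivity are inconsistent between labs.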